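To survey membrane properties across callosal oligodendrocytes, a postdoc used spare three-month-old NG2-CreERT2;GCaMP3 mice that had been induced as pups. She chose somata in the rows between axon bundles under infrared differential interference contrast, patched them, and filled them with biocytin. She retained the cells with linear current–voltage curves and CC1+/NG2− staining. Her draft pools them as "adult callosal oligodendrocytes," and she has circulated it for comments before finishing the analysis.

The cells were chosen under transmitted light, so reporter brightness played no part in which ones were recorded. That is what matters in reviewing work on this line. When an experimenter searches live slices for native GCaMP3, its decline during maturation hides myelinating cells and leaves a sample dominated by differentiating ones. Here, a dim cell had the same chance of being patched as an otherwise similar bright one, and the genotype alone gives no reason to relabel the sample as premyelinating.

Her usual reading therefore stands. Position in the rows, linear curves and CC1+/NG2− staining together support calling these cells oligodendrocytes, and in adult corpus callosum most such cells are expected to be myelinating. Her label makes no claim about the sheaths of any individual cell, which would require tracing its fill.

She should go ahead with the pooled analysis, apply her normal recording quality criteria, and account for cells coming from the same mouse. The methods should state which optics she used for targeting.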